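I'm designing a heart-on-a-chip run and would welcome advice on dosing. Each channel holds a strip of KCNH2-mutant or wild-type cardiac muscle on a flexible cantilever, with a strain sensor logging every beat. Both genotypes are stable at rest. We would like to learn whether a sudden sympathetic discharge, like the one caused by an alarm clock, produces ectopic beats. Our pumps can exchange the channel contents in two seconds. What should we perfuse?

Most people would perfuse isoprenaline, but even a sharp pulse misses the hyperactivity that KCNH2 variants can cause in sympathetic neurons. Mutant strips may simply become more regular, although stimulating their nerves would provoke ectopic beats.

Make room for a day-40 sympathetic organoid touching each strip, and let them fuse for six weeks in half neural, half cardiac medium. Assign channels to fully mutant tissue, fully wild-type tissue, and mutant organoids on wild-type strips, which tests whether the neurons suffice.

Program a baseline, then 100 nM atropine to remove muscarinic slowing, then 30 µM nicotine with atropine maintained. Analyze the first 30 seconds after nicotine reaches the tissue, as later beats may have settled. Compare each channel's interbeat-interval standard deviation with its baseline, then across groups, and verify ectopic beats by eye.

Reserve channels for 1 µM isoprenaline, nicotine without organoids, and 1 µM propranolol, which may slow beating yet leave neuronal irregularity intact. Chips are an extrapolation from sparse ring data, so first demonstrate propranolol-reversible acceleration in innervated wild-type strips.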